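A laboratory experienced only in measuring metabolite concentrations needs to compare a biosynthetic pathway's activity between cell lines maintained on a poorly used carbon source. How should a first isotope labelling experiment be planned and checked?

Start with a small pilot to find a tracer that labels the pathway's immediate precursor well, since a poorly used carbon source may barely reach it. Compare that source with labelled glutamine or a suitable 15N donor, keeping nutrient concentrations unchanged and using dialysed serum. For a glycolytic branch such as serine synthesis, also try spiking uniformly labelled 13C glucose into the existing medium for 10 and 30 minutes. This labels the precursor quickly, and an established defect can outlast the pulse. It shows how cells route new glucose rather than their usual flux, so confirm against concentrations in unpulsed cultures.

For the other tracers, sample at roughly 15 minutes and 1, 4 and 24 hours. Use triplicate wells throughout, including unlabelled controls. Rinse quickly, quench in cold 80% methanol and correct for natural isotope abundance.

Look for precursor enrichment that is similar between lines and well above background, ideally beyond 20%, and change tracer if it stays at a few percent. Then compare the lines while product labelling is still rising, accounting for precursor enrichment, product pool size and cell number. Check growth and product uptake too, because both alter labelling.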